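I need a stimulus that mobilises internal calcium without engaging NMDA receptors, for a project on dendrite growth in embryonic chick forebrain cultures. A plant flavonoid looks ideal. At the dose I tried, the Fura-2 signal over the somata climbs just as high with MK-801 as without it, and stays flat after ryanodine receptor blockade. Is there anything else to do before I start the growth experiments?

Yes, test calcium entry directly. Your two inhibitors could give exactly that pattern despite strong NMDA receptor influx, since both were judged in the soma and entry probably happens along neurites. Run vehicle and a range of flavonoid doses with each blockade, both, and neither. Image neurites separately, alongside somata and the whole cellular field. In sister wells, count ⁴⁵Ca taken up over ten minutes. Subtract blocker-only values, as MK-801 can roughly halve resting uptake. Any dose that evokes MK-801-sensitive uptake fails your requirement, however clean its somatic trace looks.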